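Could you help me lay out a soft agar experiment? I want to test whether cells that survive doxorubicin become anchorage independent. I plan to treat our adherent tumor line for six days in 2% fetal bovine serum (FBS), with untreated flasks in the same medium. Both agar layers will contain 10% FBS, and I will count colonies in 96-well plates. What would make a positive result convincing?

You need to know what your line can do without those six days in low serum. Untreated LS174T colorectal cells form agar colonies when they come from 10% FBS, yet do poorly after roughly five days in 3%, despite 10% in both layers. This rests on informal observation, and nobody can promise that it carries over to your line at 2%. If it does, doxorubicin could look as though it confers an ability that it only preserves or restores. One extra flask lets you check.

1. Split one culture into three arms: doxorubicin in 2% FBS, untreated in 2%, and untreated in 10%. The second gives the fair comparison for the drug under your conditions, and the third shows the line's normal ability.
2. After six days, harvest them all with the same reagent, timing and handling.
3. Count viable cells and plate 5,000 per well in replicate wells, using the same agar mixture throughout.
4. Incubate the arms together and score them on one day with one size cutoff. LS174T from 10% FBS should reliably give colonies within 10 to 20 days, but you will need to find the window for your line.
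5. Compare the two untreated arms before looking at the drug. Make this comparison in agar, since colony formation on plastic can run in the opposite direction.

If the untreated arms give similar counts, doxorubicin against its 2% control is sufficient for this line and schedule.

If the 2% control gives clearly fewer, repeat with all three arms plus doxorubicin in 10% FBS. Say that survivors exceed the line's normal ability only if this fourth arm beats untreated cells from 10% FBS. Otherwise, report any increase as an effect of doxorubicin in 2% serum.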